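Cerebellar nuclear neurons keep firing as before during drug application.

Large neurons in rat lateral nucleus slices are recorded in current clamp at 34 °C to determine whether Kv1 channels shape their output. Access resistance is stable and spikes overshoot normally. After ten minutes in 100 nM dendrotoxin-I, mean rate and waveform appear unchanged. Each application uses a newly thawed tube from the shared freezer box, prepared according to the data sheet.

Suspect the stock first. A newly thawed tube may have been dissolved months ago, and dendrotoxin can lose activity despite correct preparation and freezing. Incomplete block understates the channels' role however many neurons you record.

Start by establishing activity.

1. Find the dissolution date and work out the stock's age for every recording. Plot response against age. Shrinking responses suggest deterioration, although uniformly old tubes may give an uninformative flat plot.
2. Perfuse that batch through the same system while recording spontaneous inhibitory currents from Purkinje cells. An increase supports the earlier experiments. No response leaves them unresolved, because the time of failure is unknown.
3. Repeat any work that depends on old, unverified stock with freshly dissolved toxin and a concurrent positive control. Decide exclusions in advance and aim to finish within about four weeks. Evidence for that cutoff is limited, and older stock that passes the control remains usable.

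Once activity is confirmed, check the sensitivity of the measurement. Expect threshold to drop only about 1.5 to 4 mV and spontaneous rate to rise about 15 to 20 percent.

1. Add blockers of fast excitation and inhibition to remove effects of altered release.
2. Measure rate at zero current, then apply steady current until interspike voltage returns to its control value. Uncorrected depolarization inactivates sodium channels and pushes threshold back up.
3. Build a peak-aligned average of 50 or more spikes in each condition and measure threshold at 10 V/s.
4. Inject progressively larger one-second pulses and take the highest rate sustained in the closing 200 ms. This may fall despite faster spontaneous firing.
5. Review spike width and interspike voltage neuron by neuron, as opposite shifts can cancel.

Accept a negligible somatic contribution only with proven toxin and confidence intervals that rule out meaningful effects. In all other cases, report the values with aliquot ages and label the outcome inconclusive.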